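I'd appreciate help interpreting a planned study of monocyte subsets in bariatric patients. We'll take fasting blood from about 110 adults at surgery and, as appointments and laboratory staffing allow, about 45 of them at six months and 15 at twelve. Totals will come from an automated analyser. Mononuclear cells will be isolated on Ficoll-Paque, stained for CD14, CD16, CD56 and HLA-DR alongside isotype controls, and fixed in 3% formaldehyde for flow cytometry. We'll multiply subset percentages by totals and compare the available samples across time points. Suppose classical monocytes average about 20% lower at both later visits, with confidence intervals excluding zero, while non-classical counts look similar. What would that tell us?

With only 45 and then 15 of the 110 patients resampled, I would first ask whether the later groups simply contain different kinds of people. To produce this result without any real change, those resampled would need to have started with classical counts about 20% below the cohort average, at both visits. Availability here depends on appointments and laboratory staffing, which have little plausible connection to monocyte counts, let alone one that strong. Chance differences in who gets sampled are already reflected in the confidence intervals. The smaller groups therefore mainly cost precision, particularly at twelve months, and you will have each returning patient's baseline to confirm the fall within individuals.

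Because you are calculating absolute counts, the decline also represents fewer cells per volume of blood, rather than just a smaller share of the monocyte pool.

The result would tell you that circulating classical monocytes fall by about a fifth by six months after surgery and remain lower at twelve, consistent with easing obesity-associated inflammation, while non-classical monocytes show no detectable change.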